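A biologist would naturally assume that cells displaying a chitin-binding protein will stick to chitin beads. Yet if the protein grips only chain ends, they can fail until the beads are partly digested, probably because too few ends are within reach. In general, what a surface contains can far exceed what it offers for binding.

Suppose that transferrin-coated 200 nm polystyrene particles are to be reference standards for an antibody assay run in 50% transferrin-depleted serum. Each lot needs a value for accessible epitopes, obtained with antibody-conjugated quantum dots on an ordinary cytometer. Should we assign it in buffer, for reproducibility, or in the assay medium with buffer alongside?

Here too, being present may be confused with being reachable.

| Part | Chitin beads | Standards |
|---|---|---|
| Binder | Displayed protein | Antibody |
| Site | Chain end | Transferrin epitope |
| Probable obstacle | Packed chains | Loose serum proteins |

A buffer value would promise far more sites than the assay meets. Unlike the chitin obstacle, this one belongs in the measurement, so assign the value in serum, where fluorescence is only about 5–20% of that in buffer despite depletion.

- Start near 10¹¹ particles/mL, so that each event sums many, and fix concentration and settings.
- Titrate to a plateau in each medium, reading unwashed. Calibrate approximate counts by fluorimetry.
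- Verify retention by washing serum-exposed particles and labelling in buffer.
- Exclude quenching by reading prelabelled, washed particles in serum.
- If both match buffer and free transferrin is negligible, record the lower value as the accessible count.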